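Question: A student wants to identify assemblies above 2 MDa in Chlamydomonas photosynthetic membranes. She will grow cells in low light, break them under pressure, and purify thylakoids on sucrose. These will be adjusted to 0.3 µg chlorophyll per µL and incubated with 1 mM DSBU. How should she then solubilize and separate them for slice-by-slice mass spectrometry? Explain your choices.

Model answer: Penetration of the algal cell wall might seem the obstacle, but the reagent is added to membranes already removed from the cells.

Her real difficulty may come from creating permanent connections in a tightly packed material that must later be dispersed. Such connections shift the main risk from breaking things to failing to release them. They also let the connected objects tolerate harsher handling.

Habit would suggest digitonin, then dodecyl maltoside if that failed. Yet after Arabidopsis chloroplasts are cross-linked, the first extracts poorly and the second delivers little over 2 MDa. The probable explanation, still unproven, is an interlocked thylakoid network. Algal thylakoids are also rich in protein, so she risks discarding her targets and deciding that the alga has only smaller complexes.

She should begin with 1% SDS and depend on the DSBU bridges to keep subunits associated. She can mix equal volumes of sample and buffered 2% SDS, wait 20 minutes at room temperature, and pellet debris for two minutes at 20,000 × g. Separation requires a large-pore gradient gel, no Coomassie, and a cathode buffer containing 0.1% SDS.

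The evidence is limited and comes from a land plant. Before committing her samples, she should compare all three detergents by summed iBAQ intensity and cross-link counts above an apparent 2 MDa, with an unlinked SDS sample as a control.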